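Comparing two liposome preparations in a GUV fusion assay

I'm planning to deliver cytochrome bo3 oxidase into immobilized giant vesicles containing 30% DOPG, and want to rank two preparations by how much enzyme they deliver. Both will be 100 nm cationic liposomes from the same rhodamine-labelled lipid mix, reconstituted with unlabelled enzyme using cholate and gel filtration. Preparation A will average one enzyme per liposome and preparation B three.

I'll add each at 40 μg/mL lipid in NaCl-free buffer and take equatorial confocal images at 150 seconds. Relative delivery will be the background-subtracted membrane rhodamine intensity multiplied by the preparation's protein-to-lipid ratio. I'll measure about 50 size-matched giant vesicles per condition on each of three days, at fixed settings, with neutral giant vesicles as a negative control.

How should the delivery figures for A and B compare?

Your readout responds to rhodamine lipid at the giant vesicle's rim, so the enzyme enters the figure only through the multiplier. That works if the lipid that arrives carries a representative share of protein.

The obvious way for this to fail is preferential fusion of empty liposomes. With random loading, about 37% of A's liposomes are empty, against 5% of B's. If empties fused twice as readily as loaded ones, equal rhodamine signals would hide a true delivery ratio near 3.9, and at half the rate it would be near 2.5. Even those sizeable biases preserve the ranking. There is also little reason to expect them, because fusion is driven by thousands of charged lipids per liposome, while one to three enzymes occupy well under 1% of its roughly 30,000 nm² surface. Both preparations have also had the same cholate treatment.

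Docked or hemifused liposomes would light up the rim too, without inserting enzyme, and your neutral vesicles won't reveal that because they remove attraction along with fusion. However, oppositely charged membranes fuse readily in low salt, and the unproductive share should be similar for the same lipid mix. It would need to differ about threefold to erase B's advantage. It mainly limits claims about absolute numbers of inserted, active enzyme. Likewise, if fusion slows as the DOPG charge is neutralized, both preparations should level off at similar amounts of lipid.

I would expect similar rhodamine intensities for A and B, little signal on neutral vesicles, and hence a delivery figure for B about three times that for A. Provided the loadings of one and three describe what is recovered after gel filtration, that is a reasonable estimate of relative enzyme delivery, and B should rank first.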